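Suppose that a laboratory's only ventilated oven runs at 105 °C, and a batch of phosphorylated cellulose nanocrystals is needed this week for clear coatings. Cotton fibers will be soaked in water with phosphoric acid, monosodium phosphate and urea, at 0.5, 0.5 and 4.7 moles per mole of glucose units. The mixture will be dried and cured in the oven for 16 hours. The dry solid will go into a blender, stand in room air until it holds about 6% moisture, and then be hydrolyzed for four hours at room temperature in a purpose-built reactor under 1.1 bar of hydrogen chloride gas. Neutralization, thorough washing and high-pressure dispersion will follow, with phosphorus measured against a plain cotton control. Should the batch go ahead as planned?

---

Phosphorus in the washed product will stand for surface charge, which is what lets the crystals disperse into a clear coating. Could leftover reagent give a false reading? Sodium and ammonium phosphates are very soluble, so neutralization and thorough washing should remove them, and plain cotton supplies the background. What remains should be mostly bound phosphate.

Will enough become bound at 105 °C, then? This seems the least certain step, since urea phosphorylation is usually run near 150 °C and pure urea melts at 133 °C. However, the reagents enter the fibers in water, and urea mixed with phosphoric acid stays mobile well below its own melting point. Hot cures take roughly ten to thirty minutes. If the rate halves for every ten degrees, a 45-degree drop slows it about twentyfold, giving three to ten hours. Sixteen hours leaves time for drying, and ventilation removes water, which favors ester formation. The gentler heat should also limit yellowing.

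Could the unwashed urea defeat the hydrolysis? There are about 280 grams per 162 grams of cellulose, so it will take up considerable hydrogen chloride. A steady gas supply can replace that acid, but this does not show that the residue is harmless. Urea starts as half the dry mixture and breaks down slowly at 105 °C, so after sixteen hours I would be gassing something very different from clean cotton.

I cannot work out its behavior from these conditions. The experimental evidence, though limited, indicates that such undercured material turns black almost at once in hydrogen chloride, and that washing does not restore it. Leftover urea or its decomposition products are the suspected cause, with no established safe level. A dry, white appearance is no assurance, so the balance is a better guide than the eye.

I am fairly sure the planned batch would be useless for clear coatings. I would allow about 72 hours in the ventilated oven, ending the cure when repeated weighings nearly stop falling. A small sample should meet the gas first, and if it blackens, the remainder needs longer.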